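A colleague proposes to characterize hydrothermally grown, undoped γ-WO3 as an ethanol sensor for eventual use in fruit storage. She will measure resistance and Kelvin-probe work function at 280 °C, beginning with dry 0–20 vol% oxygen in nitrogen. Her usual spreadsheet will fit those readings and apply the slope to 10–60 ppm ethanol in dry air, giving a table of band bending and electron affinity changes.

The undoped γ phase is the reason to look at the oxygen plot before the spreadsheet fits it. Its flame-made counterpart shows a non-monotonic resistance–work function relation in dry oxygen, despite responding log-linearly to acetone in dry air. Whether either behaviour carries over to hydrothermal material, 280 °C or ethanol is unsettled. The spreadsheet will return a slope regardless, and a slope through a turning curve would make her whole table arbitrary.

She should start by cycling dry oxygen in steps from 20% to 0% and back at 280 °C, waiting for both outputs to steady. If ln R against φ is linear and repeats in reverse, her routine can stand.

If it is non-monotonic, she should omit that fit and try ethanol alone, at fixed oxygen and with both signals referred to dry synthetic air. That series needs its own check for log-linearity and shifts well above probe noise. If it passes, she should fit ln(R/R_air) = Δφ/(mkT), with kT = 0.0477 eV. Because this slope does not isolate band bending, she should then replace the table with ethanol's apparent m.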